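A mutation made to remove RNA binding can remove a protein partner too. In the HIV-1 integrase C-terminal domain, the RNA-binding mutants K264A/K266A and R269A/K273A lose binding to the host protein INI1/SMARCB1 about as much as to TAR RNA. So do R228A, K244A, W235E, W235K and W235A, while W235F keeps both. Be alert whenever you use a binding mutant to explain a phenotype: confirming RNA loss and stopping there credits RNA with a defect that your experiment cannot assign. W235E and R228A make malformed virions, but those virions also lack detectable INI1.

INI1 and TAR depend on an overlapping part of the domain, and they compete for integrase in vitro and in cells. One possible explanation for the matched losses is that both touch the same residues, with acidic INI1 residues mimicking RNA phosphates. Alternatively, some substitutions could impair both interactions by disturbing the domain's folding.

Test INI1 binding directly instead of relying on another integrase partner, such as LEDGF, as a control. W235E binds LEDGF well while losing nearly all INI1 binding.

Run a triplicate INI1 pull-down at subsaturating input, with your full-length mutant beside equal amounts of wild type, W235F and W235E. If your mutant binds near wild type while W235E fails, confirm by immunoblot that its virions incorporate INI1.

Parallel Alpha proximity assays are a workable way to compare the isolated domain's INI1 and TAR binding. Use INI1 residues 183–304, because 183–265 binds poorly. Use 100 mM NaCl, because 500 mM weakens TAR binding while sparing INI1 binding.

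The matched losses apply to the isolated domain with TAR. INI1 loss also holds for full-length R269A/K273A, R228A, W235E and W235A in cells. Whether the double mutants lose INI1 and genomic RNA equally within GagPol or virions is uncertain, so do not assume they are selective there. W235E also weakens binding to a further partner, SAP18. INI1 also binds the integrase core domain, so check mutants there as well. For other integrases or RNA-binding proteins, test the known partners of the mutated domain before calling a mutant selective.

To assign a defect to RNA, first try to find a mutant that loses RNA binding while keeping INI1 binding near wild type, although none listed here qualifies and the search may fail. Without such a mutant or independent evidence, report that the mutated region matters, and do not attribute the phenotype to RNA alone.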